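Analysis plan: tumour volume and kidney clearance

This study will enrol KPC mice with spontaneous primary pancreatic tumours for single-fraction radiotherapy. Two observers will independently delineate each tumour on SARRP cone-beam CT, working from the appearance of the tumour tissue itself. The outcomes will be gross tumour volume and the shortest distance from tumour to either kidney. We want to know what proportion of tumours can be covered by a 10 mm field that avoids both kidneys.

Inject Fenestra LC intravenously about 24 hours before each planning scan, and measure the whole mass, including its poorly enhanced regions. This liver agent builds up in KPC tumours, which appear mottled the following day. Scans at one hour show vessels but leave the tumour edge uncertain, and unenhanced scans do not separate tumour from neighbouring organs, so neither will supply measurements.

Dosing will begin at the supplier's recommendation. Acquisition will use 60 kV, 0.8 mA and 1440 projections, delivering roughly 6 cGy, and the interval since injection will be logged.

Observers will first identify the enhanced liver and spleen from their form and location, then trace the outer boundary of the mottled mass on every slice. Brightness alone will not qualify tissue as cancer. Threshold segmentation will not be used, because dropping dim tumour could understate volume and overstate kidney clearance.

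Volume will equal the number of enclosed voxels multiplied by voxel volume. A tumour will count as coverable only when its full contour fits within a field that misses both kidneys.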